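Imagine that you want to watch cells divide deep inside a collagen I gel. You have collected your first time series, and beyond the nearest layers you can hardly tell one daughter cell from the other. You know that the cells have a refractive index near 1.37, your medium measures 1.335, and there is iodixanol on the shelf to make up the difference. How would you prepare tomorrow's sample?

Most of you would mix everything and warm it, and you would come back to a puddle. Collagen sets by assembling into fibrils, and iodixanol inhibits that assembly. The index is roughly 1.335 plus 0.0016 times the percentage of iodixanol, so you need about 22%. Just 3% can stop gelation. The collagen isn't ruined, mind you. Dialyze the iodixanol away and it can gel again.

So let the fibrils form first. Cast your cells in neutralized collagen without iodixanol, and give it 30–60 minutes at 37°C. Then add isotonic iodixanol medium, change it two or three times, and allow about an hour for a gel one millimeter thick. Leave it on while you image.

The evidence is limited to bovine collagen, and we don't know how finished fibrils respond. Soak a blank gel for your whole imaging period and tilt it, because appearance won't tell you whether it is solid. Then check that your cells stay healthy.

What if you must premix, as in printing? Use covalent chemistry, such as norbornene-modified collagen with thiolated gelatin and LAP photoinitiator, cured at 405 nanometers.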